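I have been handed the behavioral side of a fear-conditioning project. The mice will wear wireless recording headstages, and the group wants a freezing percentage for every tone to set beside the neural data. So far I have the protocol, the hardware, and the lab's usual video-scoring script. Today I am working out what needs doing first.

My instinct is to hand-check the script, but if a mouse parks its headstage on the floor or wall, I cannot tell rest from freezing either. Even grown males may do this. With so little evidence on tolerable loads, I need my own pilot: habituated, unshocked mice, full-length sessions, a side camera, and headstages on versus off. Propping or unusual stillness means lighter hardware and another try. If the ambiguity persists, I will take freezing from a separate cohort run identically without devices and analyze the recordings by tone.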